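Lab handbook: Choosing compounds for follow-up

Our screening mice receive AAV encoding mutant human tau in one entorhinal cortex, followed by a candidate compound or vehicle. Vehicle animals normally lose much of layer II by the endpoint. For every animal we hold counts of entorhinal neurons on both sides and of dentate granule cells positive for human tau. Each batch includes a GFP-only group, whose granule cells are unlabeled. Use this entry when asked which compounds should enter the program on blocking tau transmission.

1. Plot granule cell counts against survival before ranking anything. Percent survival is 100 × injected-side neurons ÷ opposite-side neurons. Dying terminals may release AAV that transduces granule cells, so a compound that merely keeps axons alive can look like a transmission blocker.

2. Check terminals by zinc staining, and measure transgene expression. General synaptic markers can hide damage, and lower expression could also reduce counts.

3. Require a group given GFP vector plus the screening dose of tau vector. GFP alone leaves axons intact and cannot validate the screen at any dose. Match capsid, promoter, endpoint and total particles between the GFP groups, and add a subtoxic tau group.

4. Suspend transmission rankings if GFP reaches granule cells only with degeneration, because the readout is then nonspecific. Tau appearing alone, despite damage and sensitive GFP detection, supports protein transfer.

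5. Test isolated granule cells for vector genomes and sections for transgene RNA, because vector release rests on indirect evidence.

6. Meanwhile, list compounds that improve survival and lower counts as protective, with their effect on transmission undetermined.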